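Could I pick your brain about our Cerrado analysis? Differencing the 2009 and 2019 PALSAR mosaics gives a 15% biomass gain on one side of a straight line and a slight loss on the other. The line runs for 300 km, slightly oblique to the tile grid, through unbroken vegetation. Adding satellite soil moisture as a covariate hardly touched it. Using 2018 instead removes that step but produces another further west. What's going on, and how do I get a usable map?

That line is almost certainly a seam between orbit strips acquired on different dates. Its moving when you swap years points to the later mosaics. Strips differ in vegetation water, season and calibration, and JAXA's brightness balancing probably weakens their link to soil moisture. Overlay each year's date layer to confirm it.

Averaging alone only dilutes seams, so screen the strips first. Using the latest release, calculate annual percentage change in linear power for all 16 year pairs between 2007–10 and 2017–20. Within overlapping windows three or four paths wide, split each map by days between acquisitions. Mask segments whose change is repeatedly an outlier among all pairs, starting with the 10th and 90th percentiles as limits. Average each period, weighting years by their surviving pairs at each pixel, then convert to biomass. The settings may need tuning for Cerrado, so vary them and check that seams fade while known clearings remain.

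Next, tie the periods together with remeasured plots or stable mature woodland, since screening misses any overall difference between PALSAR and PALSAR-2. Any real growth in a reference assumed stable will be removed too. Check that withheld sites show no step, and use their residuals as your detection limit.

If seams persist, solve for strip offsets from median dB differences between matching, undisturbed vegetation either side, excluding burns and wetlands and allowing for woody cover. Or build your own composites from individual dry-season scenes. Failing that, report clearing and other large changes, and treat the 15% gain as unresolved.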